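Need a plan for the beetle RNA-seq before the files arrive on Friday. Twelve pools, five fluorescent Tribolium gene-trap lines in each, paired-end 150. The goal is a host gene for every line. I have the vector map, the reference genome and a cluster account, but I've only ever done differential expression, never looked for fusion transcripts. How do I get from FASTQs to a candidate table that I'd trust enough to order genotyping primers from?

I'd look for reads joining a host exon to the vector. Trim with fastp, add the vector to the genome as an extra contig, and run STAR with --chimSegmentMin 15, --chimJunctionOverhangMin 15, --chimOutType Junctions and --chimScoreJunctionNonGTAG 0. Before Friday, build the index with your annotation and --genomeSAindexNbases 12, then test it on a few simulated fusions.

Keep chimeric junctions with one side anywhere on the vector, group them by breakpoint and assign genes with bedtools, allowing for unannotated 5′ exons. As a cross-check, search both read orientations for the reporter's first 25 coding bases, checking that no other marker shares them. Trim off any vector sequence upstream and BLAST what remains. If an IRES or long linker precedes the reporter, also search for the first 25 bases after the acceptor. You need both because splicing to a cryptic acceptor nearer the reporter would remove those bases, even in a fluorescent line. Inspect vector coverage in IGV for unexpected splice sites.

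Tabulate pool, gene, exon, vector breakpoint, strand, reading frame, distinct split reads and spanning pairs. I'd trust three or more distinct split reads at an exon's donor site, in sense orientation, with supporting pairs. Expect about five genes per pool, and distrust junctions shared across unrelated pools until PCR confirms them.

Unless your pooling overlaps, assigning genes to lines takes RT-PCR on each of the five, using a host exon forward primer and a reporter reverse primer. Sequence those products, but hold off on genotyping primers, because the insertion may lie kilobases into the intron. Find the genomic junction by inverse or splinkerette PCR, which also rescues missing lines, then design two flanking primers and one vector primer.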